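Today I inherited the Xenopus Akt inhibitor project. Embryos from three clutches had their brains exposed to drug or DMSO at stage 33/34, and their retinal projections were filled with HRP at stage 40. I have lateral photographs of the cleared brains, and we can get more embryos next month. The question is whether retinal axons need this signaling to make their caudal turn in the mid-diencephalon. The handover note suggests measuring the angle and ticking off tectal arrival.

A filled tract contains many axons, and they need not all fail together. A large share can stop at the turn while the others bend correctly and enter the tectum. Both suggested scores would pass such a brain. What would give it away is a thinner tract after the turn, so that will be my main test.

The timing suits this. The drug went on before axons reached the turn, and by stage 40 controls should no longer taper from late arrivals.

First I will use a few controls to settle the landmarks, what counts as an edge, and where to stop looking. Then I will get the photographs coded. On each I need W1, the width at the turn at right angles to the axons, and W2, the largest width beyond it. My score is W2/W1.

Every good fill gets scored, especially those I would be tempted to skip because the tectum is innervated. If axons reach the turn and none leave, W2 is zero. If they never reach it, I count that brain separately. I will compare drug with DMSO within clutches, expecting controls around 1. Angle, strays and loose bundling get their own columns, since my ratio could overlook a whole tract heading the wrong way.

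If the ratio drops, I will read both widths, because splaying can distort either one. I also want to see endings at the turn. Endings strung along the route would suggest slow growth, which I can test by fixing later.

The bath reaches both axons and brain. Next month I could electroporate dominant-negative Akt into the brain, sparing the eye, and remeasure. Similar thinning would implicate the surrounding tissue. I would also assay sema3a and slit1 transcripts a few hours into treatment.

I must not translate the ratio into a percentage of stalled axons. Its advantage over angle has not been tested directly either, so I will plot both.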